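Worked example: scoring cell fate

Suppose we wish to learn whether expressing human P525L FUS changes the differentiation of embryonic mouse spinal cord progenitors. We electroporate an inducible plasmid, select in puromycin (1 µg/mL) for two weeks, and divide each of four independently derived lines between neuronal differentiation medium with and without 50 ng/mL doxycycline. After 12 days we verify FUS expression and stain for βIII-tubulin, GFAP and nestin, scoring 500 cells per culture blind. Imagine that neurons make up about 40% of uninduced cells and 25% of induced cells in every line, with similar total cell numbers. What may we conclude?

Because you split each line between the two conditions, integration site and selection history are matched within each comparison. What differs is FUS induction and the doxycycline itself, so the drug deserves a thought. It can inhibit mitochondrial translation and alter metabolism and proliferation, which could matter to differentiating neurons. However, those effects are mainly a concern at around 1 µg/mL and above, and you are using a twentieth of that. To explain your result, 50 ng/mL would have to remove more than a third of the neuronal fraction in every line while leaving total numbers unchanged. That is unlikely, even over 12 days. Treating cells that lack the FUS insert would confirm the point, but I wouldn't withhold the conclusion for want of it.

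I would also consider whether fewer neurons were made or whether they were made and then died. Losing enough neurons to go from 40% to 25%, with nothing else changing, would reduce total numbers by 20%. Your similar totals argue against that simple explanation, although dividing progenitors could mask some loss. The GFAP and nestin counts will help you describe the shift: more GFAP-positive cells would suggest a move towards astrocytes, while more cells positive only for nestin would suggest delayed or blocked differentiation.

Finally, the comparison is between added mutant FUS and no added FUS. Excess wild-type FUS can itself affect cells, so you would need wild-type lines with matched expression to attribute the effect to the mutation. That limits the wording, but your question was whether expressing this protein changes differentiation.

You can reasonably conclude that it does. Inducing human P525L FUS reproducibly lowers the proportion of βIII-tubulin-positive neurons at day 12 from about 40% to 25%, a fall of 15 percentage points or nearly 40% in relative terms, consistent with impaired neuronal differentiation.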